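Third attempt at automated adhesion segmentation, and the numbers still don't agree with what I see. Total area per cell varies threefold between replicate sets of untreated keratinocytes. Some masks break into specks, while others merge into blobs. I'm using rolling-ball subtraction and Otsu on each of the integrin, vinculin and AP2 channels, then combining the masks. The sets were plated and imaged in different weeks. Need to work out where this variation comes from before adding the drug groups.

My best bet is Otsu. Its threshold shifts with each image's histogram, giving specks when too high and blobs when too low, and combining three masks compounds the error. Staining or imaging drift comes next, then real differences between cultures.

I'll check in this order:

- I'll plot each channel's threshold against area per cell, coloured by week, and inspect the masks separately. If area tracks threshold, segmentation is the likely culprit.
- I'll compare raw backgrounds, saturation, pixel size and acquisition settings, including TIRF angle if used.
- I'll outline adhesions blind in five cells per set. If the threefold gap survives, I need to examine staining, confluence, calcium and time since plating.

For the rerun, I'll segment integrin alone within each cell outline, then classify by vinculin and AP2, since AP2 also marks ordinary coated pits. I'll start with a one-pixel Gaussian blur, a rolling ball wider than the largest adhesion and a minimum area near 0.1 µm². The threshold will be a fixed multiple of background noise, chosen against my outlines, and I'll report area as a fraction of cell footprint.

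If that fails, I'll train ilastik on images from every week. Then I'll freeze the pipeline and include untreated controls in every drug session, with each week counting as one replicate.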